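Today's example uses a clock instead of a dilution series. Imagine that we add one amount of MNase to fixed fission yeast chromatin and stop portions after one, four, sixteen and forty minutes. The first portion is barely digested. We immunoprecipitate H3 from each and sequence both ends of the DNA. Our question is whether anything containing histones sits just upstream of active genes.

You might expect the one-minute sample to preserve every nucleosome whole. But the enzyme gets inside fragile ones almost immediately, leaving short DNA attached to histones. Plot nucleosome lengths, and you see a hole. Plot everything, and you still see a hole, because sturdy nucleosomes vastly outnumber those remnants.

So take only the one-minute fragments below about 140 base pairs. Divide the count at each position by the total in that short group, and multiply by a million. Repeat for every time point, and separately for lengths of 140 to 200. Now look for early short peaks where no ordinary nucleosome sits, or where the scaled short signal is at least four times the longer one.

Next, follow each peak through time. Its log signal should fall against log time, even after you correct for GC content. By forty minutes, short fragments should simply trace the regular nucleosomes.

Support for this approach comes mainly from concentration series, so verify that pattern in your own time course. And keep the antibody step, because without it other bound proteins dominate short promoter fragments.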